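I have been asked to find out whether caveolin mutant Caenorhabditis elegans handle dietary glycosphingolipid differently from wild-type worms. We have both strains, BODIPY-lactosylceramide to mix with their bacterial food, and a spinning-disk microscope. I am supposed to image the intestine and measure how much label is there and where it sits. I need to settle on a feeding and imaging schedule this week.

Most people would feed the probe briefly and compare gut brightness. That would tell me about ingestion and entry, but I could miss a difference in where the lipid settles. In some immortalized mouse embryonic fibroblasts, cells without caveolin 1 look ordinary after 15 minutes, yet build up glycosphingolipid in late endosomes or lysosomes over hours. The cell recipe is 5 µM albumin-complexed probe for 3 hours at 37 °C, followed by a 1-hour chase. The mouse findings are inconsistent across labs, and the effect has not been established in animals, so I will treat it as a reason to run a pilot.

1. I will synchronize both strains and keep them at 20 °C, since worms cannot tolerate hours at 37 °C.
2. I will try a few probe concentrations in the food, because a culture-medium dose need not translate into an intestinal dose.
3. I will feed one group for 15 minutes and another for 3 hours, then give the second group 1 hour on unlabeled food. These times are only starting guesses for worms.
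4. I will compare pharyngeal pumping and early labeling, since unequal eating could imitate a handling difference. Even a close match leaves room for a small gap that grows with time.
5. I will image live animals carrying a red late endosomal or lysosomal marker. Gut granules are autofluorescent, so each strain also needs a group without probe.
6. Using coded files, I will exclude the lumen, correct for background, and calculate the fraction of intestinal probe signal overlapping the marker at each time.

If the strains differ from the outset or not at all, I will not claim a late sorting defect. If the mutants show extra overlap only after extended feeding, I will adopt that schedule and make a rescue strain with near-native caveolin expression.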